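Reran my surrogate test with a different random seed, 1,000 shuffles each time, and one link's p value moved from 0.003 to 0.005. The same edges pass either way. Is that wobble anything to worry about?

No, that is ordinary sampling noise from using a finite number of shuffles. With 1,000 surrogates and a p value near 0.004, the standard error is about 0.002, so your two runs agree as well as you could expect. The difference amounts to just two more surrogates exceeding your observed value. Since the same edges pass, your conclusions stand.

Keep the result from the first run, record its seed, and report the number of shuffles. If your code doesn't already do so, calculate p as (b + 1)/(N + 1), where b is the number of surrogates at least as extreme as the real value and N is the number of shuffles. That avoids reporting zero for your strongest links.

More shuffles are only worthwhile when a p value lies within two or three standard errors of your cutoff, or when a multiple comparison correction pushes that cutoff near 0.001, the smallest value you can currently resolve. In that situation, 10,000 shuffles would reduce the wobble about threefold. Otherwise, carry on with the network you have.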